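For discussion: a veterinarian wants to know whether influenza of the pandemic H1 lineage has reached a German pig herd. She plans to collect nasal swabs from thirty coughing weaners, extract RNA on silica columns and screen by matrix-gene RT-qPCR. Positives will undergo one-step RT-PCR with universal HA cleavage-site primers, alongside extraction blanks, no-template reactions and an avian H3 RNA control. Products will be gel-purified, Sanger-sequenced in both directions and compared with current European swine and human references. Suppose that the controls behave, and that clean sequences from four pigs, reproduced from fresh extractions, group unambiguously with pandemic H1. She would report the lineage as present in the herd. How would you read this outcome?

Could anything between the pig and the sequencer supply a convincing pandemic H1 sequence that was not in the herd? The positive control is the obvious source of added influenza RNA, but it is avian H3, so carryover would be recognisable. Columns and reagents are covered by the extraction blanks and no-template reactions. A shared gel tank or blade could transfer amplicons after those controls were read, but that is a poor explanation for clean sequences from four matrix-positive pigs, reproduced from fresh extractions.

Re-extraction would not remove something already on a swab, so I also consider vaccine and people. The swine influenza vaccines routinely used in Germany are inactivated and injected, and are not shed from the nose. An infected sampler might contaminate a swab, but doing so four times at levels sufficient for sequencing is much less plausible than infection in coughing weaners.

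Universal primers may favour some HA templates, and Sanger sequencing mainly reports the dominant product. That could hide a second lineage, but would not create this one, and she is not claiming that others are absent. The cleavage-site amplicon is short, and its ends come from the primers, yet the intervening sequence can distinguish pandemic H1 from European avian-like and human-like swine H1. The unambiguous grouping against current swine and human references answers that concern. Reassortment is common in pigs, so the fragment cannot identify the neuraminidase or internal genes, but her question concerns the H1 lineage, which is what she has sequenced.

I would read this as strong evidence that virus carrying pandemic-lineage H1 is present in the herd. The remaining risk of a false assignment seems small, and I am confident she can report it as planned.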